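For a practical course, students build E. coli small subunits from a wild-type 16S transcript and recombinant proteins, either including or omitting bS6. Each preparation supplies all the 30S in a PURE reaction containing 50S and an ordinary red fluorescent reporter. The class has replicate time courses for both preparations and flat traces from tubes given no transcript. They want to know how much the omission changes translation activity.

**1. When would an ordinary reporter mislead?**

It would mislead if native 30S were translating alongside the built subunits. Even published orthogonal reporters would need checking against those ribosomes, since their silence varies between laboratories.

**2. Is a special reporter needed here?**

No. The students built every small subunit present, and the flat blanks support that.

**3. What should they calculate?**

They should divide the blank-corrected slope without bS6 by the corresponding slope with it, at equal rRNA input. This gives the fraction of activity retained.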